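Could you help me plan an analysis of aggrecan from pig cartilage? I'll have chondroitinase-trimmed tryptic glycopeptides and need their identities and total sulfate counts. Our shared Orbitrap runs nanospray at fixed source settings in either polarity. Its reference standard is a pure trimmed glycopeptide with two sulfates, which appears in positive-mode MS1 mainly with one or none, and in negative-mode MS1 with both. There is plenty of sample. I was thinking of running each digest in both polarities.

A quick table built from positive-mode precursor masses would make your aggrecan look less sulfated than it is. Go ahead with both polarities.

A second polarity can be unnecessary when trimmed glycopeptides largely keep their sulfates in the source and shed them mainly during HCD, as they do in nanospray on an Orbitrap Fusion under suitable settings. Your standard shows that your positive-mode conditions do not meet that requirement. It carries two sulfates, yet most of its signal is missing at least one before HCD begins. In negative mode it keeps both.

1. Run each digest in positive mode and identify the peptides by HCD, requiring m/z 362.11 and 214.09, at least three b/y ions, and linker fragments or the bare peptide.
2. Run it in negative mode for intact masses. Match these to the identified peptides plus 993.2809 + 379.1115k + 79.9568s Da, with k extra disaccharides beyond the hexasaccharide and s sulfates, subtracting any phosphate.
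3. Report the identities from the positive run alongside the totals from the negative run.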